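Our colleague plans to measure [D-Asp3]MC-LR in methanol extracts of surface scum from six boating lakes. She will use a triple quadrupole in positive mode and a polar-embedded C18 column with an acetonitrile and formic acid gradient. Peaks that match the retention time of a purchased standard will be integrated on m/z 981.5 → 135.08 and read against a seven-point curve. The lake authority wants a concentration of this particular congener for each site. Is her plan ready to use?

The plan needs a check on what the peak contains. Isomers lacking a methyl on the Adda backbone, called dmAdda variants, share both the precursor and the 135.08 fragment. They overlap [D-Asp3]MC-LR under these chromatographic conditions, so wherever they are present, her method counts them as analyte. Neither a good calibration curve nor a matching retention time excludes them, and an ion ratio may miss them, depending on the ions chosen.

The overlap is known from engineered E. coli extract, where the variants outweigh scarce analyte severalfold by a rough estimate. Evidence from blooms is limited and usual levels are unknown, so she must test her own material.

1. Acquire 539.3, 375.2, 599.4, 553.3, 361.2 and 585.3 from precursor 981.5, along with 135.08.
2. Run the real scum extracts beside the standard. This matters most, because the standard alone says nothing about what else the lakes contain.
3. Identify the analyte by 539.3, 375.2 and 599.4 together.
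4. Look under its peak for 553.3, 361.2 and 585.3. If all three rise together beyond anything in the standard, dmAdda variants are present.
5. For affected extracts, try 539.3 as quantifier and 375.2 as qualifier. They work for identification, but their quantitative performance is not established and they are weak at low levels. Validate them, including quantitation limits, on her instrument.
6. Inject a [Dha7]MC-LR standard and confirm that it separates from the analyte, because it also gives 539.3.

Where the variant fragments are absent and sensitivity is adequate to see them, this interference is unlikely to matter, and she can use the planned transition. Where they appear, she should give the authority a summed isomer concentration until the selective transition is validated.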